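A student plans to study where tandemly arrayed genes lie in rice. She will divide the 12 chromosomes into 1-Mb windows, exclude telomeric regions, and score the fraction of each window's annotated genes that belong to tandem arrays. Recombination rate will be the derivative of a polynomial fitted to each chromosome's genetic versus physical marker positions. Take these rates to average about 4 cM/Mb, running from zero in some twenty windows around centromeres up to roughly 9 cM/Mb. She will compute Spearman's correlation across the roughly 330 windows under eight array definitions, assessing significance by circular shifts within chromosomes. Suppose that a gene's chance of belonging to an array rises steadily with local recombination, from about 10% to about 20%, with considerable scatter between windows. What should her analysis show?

With no reagents involved, I need to ask what each processing step does to the data. Fitting the polynomial leaves about twenty centromeric windows tied at zero. Could they create the correlation alone? They make up 6% of the windows, and Spearman's method limits their leverage. Even if they all had the lowest tandem fractions, with no trend elsewhere, they would give a coefficient of only roughly 0.17. Here the rise continues through the other 310 windows, so dropping them should weaken it only slightly.

Windowing and smoothing also make neighbours resemble one another, which would exaggerate significance in an ordinary test. Her circular shifts largely preserve that dependence, and twelve chromosomes should provide enough power. Scoring fractions removes the direct effect of gene density, although gene-poor windows will be noisier. With roughly a hundred genes per window, sampling scatter is several percentage points, against a ten-point trend.

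I expect a moderate positive correlation, roughly 0.3 to 0.5 depending on the scatter, that is significant under circular shifts and survives removal of the zero-rate windows. The eight overlapping definitions should agree in direction. This would show that tandem genes are enriched where recombination is higher, without establishing the cause.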